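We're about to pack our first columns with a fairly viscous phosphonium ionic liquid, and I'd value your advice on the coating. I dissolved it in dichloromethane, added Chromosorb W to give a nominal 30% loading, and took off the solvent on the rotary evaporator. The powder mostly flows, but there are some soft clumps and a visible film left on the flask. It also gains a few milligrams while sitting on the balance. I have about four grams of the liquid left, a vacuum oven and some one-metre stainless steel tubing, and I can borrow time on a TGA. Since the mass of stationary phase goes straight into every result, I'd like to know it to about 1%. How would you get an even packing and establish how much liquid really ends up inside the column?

I'd recoat at 20 to 25% and determine the loading by dry mass balance. The clumps suggest overloading or leftover solvent, the film is lost liquid, and the weight gain is almost certainly water.

1. Dry some extra support, weigh it and add enough to dilute your batch. Reslurry in the same flask with dichloromethane and evaporate with slow rotation, since the support crumbles easily.
2. Dry under vacuum at 60 to 80 °C to constant mass, and weigh in capped vessels.
3. Rinse the emptied flask through a filter into a tared vial, evaporate and weigh. Subtract this film from the liquid added, allowing for its original water content.
4. Pack a washed, dried column in small portions with tapping and gentle suction. Weigh it before and after, including plugs and caps. With a gram of packing, aim for 2 mg or better.
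5. Condition under dry carrier gas, detector disconnected, slightly above your highest working temperature, then reweigh.

Check the loading by exhaustively extracting three 0.5 g portions and weighing the dried support, alongside an uncoated blank. If this disagrees with the mass balance, or your starting weights are doubtful, use the extraction value. TGA is useful for water and thermal stability, but phosphorus residues can bias the loading.

Run a reference solute daily and reweigh the column afterwards to catch any bleed.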